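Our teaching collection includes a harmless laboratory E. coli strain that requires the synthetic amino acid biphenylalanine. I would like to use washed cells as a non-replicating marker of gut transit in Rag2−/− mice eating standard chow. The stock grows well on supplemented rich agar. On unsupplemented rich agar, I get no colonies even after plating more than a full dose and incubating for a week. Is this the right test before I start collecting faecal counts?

**Best answer:** It is the right test for this strain, and you can go ahead.

Plating with and without supplement falls short when the animal can supply some of the missing nutrient. A uracil auxotroph, for example, may look inert on a plate yet divide slowly at concentrations of only a few micromolar. It needs no reversion to do so, and a mouse without mature lymphocytes may fail to contain it. For such a strain, you would measure growth across a nutrient dilution series alongside an auxotroph that the host tolerates.

Your strain needs biphenylalanine, which is not supplied by mouse metabolism, gut microbes or standard chow. The unsupplemented plate therefore matches the animal in the respect that matters, and a dilution series would describe concentrations your cells will never meet. The remaining route to sustained growth is genetic escape, which is what your heavy plating looks for.

Wash and dose the cells as planned, and count faecal colonies on supplemented selective agar. Repeat the usual escape check for each new batch.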